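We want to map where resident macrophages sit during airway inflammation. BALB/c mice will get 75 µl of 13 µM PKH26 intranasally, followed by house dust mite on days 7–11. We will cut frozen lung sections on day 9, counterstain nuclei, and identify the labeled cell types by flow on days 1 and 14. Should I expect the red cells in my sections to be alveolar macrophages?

You would be borrowing cell identities from either side of a provoked response to interpret its middle. A signal can enter a compartment and leave again between observations. When manganese is injected into mouse cortex as an MRI tracer, some distant regions brighten within hours and fade by the next day, probably as clearance overtakes supply, so a late scan understates them.

In your model, the easily missed destination is the dendritic cell. These cells can become temporarily dye-positive during allergen challenge, possibly through engulfment. Both flow dates could look clean while your map counts dendritic cells as residents. Separately, intranasal dye can label most cells gated as interstitial macrophages, although alveolar contamination may explain some of that.

Expect many red macrophages, then, with an unknown share of dendritic cells. Measure that share by flow on day 9, and ideally on days 8 and 11. Use three or four labeled mice per allergen and saline group, and an undyed allergen-exposed mouse for thresholds. Identify dendritic cells explicitly, since clean monocytes and granulocytes cannot vouch for them. Record interstitial labeling on day 1 as a baseline, and stain the sections for CD68 so that dye alone never decides a cell's identity.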